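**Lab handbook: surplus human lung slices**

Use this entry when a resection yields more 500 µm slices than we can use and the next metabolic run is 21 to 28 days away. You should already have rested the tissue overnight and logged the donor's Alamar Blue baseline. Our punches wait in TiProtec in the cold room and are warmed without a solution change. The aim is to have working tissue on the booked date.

1. Omit deferoxamine and LK 614. These chelators barely affect metabolism at day 14, but lower it roughly twofold by day 21 and fivefold by day 28.
2. Keep three matched punches with chelators, because this rule rests on sparse evidence.
3. On the booked date, warm both sets for three hours at 37 °C, since recovery is what matters.
4. Compare blank-corrected Alamar Blue signals as fractions of baseline, and let those decide the formulation. Live/dead staining cannot decide it, because metabolically impaired cells still stain as alive.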